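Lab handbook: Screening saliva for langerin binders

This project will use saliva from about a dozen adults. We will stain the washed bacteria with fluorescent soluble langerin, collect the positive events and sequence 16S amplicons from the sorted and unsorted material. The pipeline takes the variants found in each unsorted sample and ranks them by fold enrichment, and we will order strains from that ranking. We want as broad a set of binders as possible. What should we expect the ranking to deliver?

A ranking taken straight from this pipeline could look complete while omitting good leads, because it ignores anything undetected before sorting. In human feces sorted with langerin or MGL, some such variants recur in positive fractions, and matching strains can bind specifically despite looking like contaminants. For saliva, treat this as a risk and check it as follows.

1. Save the unfiltered table, and list variants that are missing from inputs but recur in positive fractions across donors. This matters most, since a deleted variant never gets tested. Do not strike names for having an odd habitat.
2. Keep that list out of the ranking. Its ratios would have no measured denominator.
3. Sequence the same number of events from the positive and negative gates of one stained sample. Put variants concentrated in the positive gate first. If the levels are alike, their recurrence is no evidence of binding.
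4. Take a tube without saliva through staining, sorting and sequencing. Anything found there points to an outside source, which is a separate matter from whether it binds.
5. Obtain pure cultures of all species matching each chosen variant, because one sequence can cover both a binder and a non-binder. Do not count on most candidates binding.
6. Stain with langerin at 25 µg/mL and across 0–50 µg/mL in buffer containing 2 mM CaCl₂, then read by flow cytometry. The series shows how the signal depends on dose.
7. Require blocking by 20 µg/mL mannan and, in another tube, by 10 mM EGTA. These show that binding depends on sugar recognition and calcium.
8. Interpret each result for that strain as grown. A positive does not place the species in the sort or in anyone's mouth. A negative does not exclude binding by the sorted cells, as surface glycans can vary with strain and growth conditions.
9. Report sequences and strains separately, and add every strain that passes both blocking tests to the binder set.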